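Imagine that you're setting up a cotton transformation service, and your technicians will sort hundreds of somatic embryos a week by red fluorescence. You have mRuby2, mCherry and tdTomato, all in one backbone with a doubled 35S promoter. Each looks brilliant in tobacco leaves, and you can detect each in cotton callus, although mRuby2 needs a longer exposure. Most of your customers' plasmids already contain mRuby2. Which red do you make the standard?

Convenience says mRuby2, but you haven't yet looked at the tissue you'll be sorting. By the embryo stage, expect it to be barely visible. Choose tdTomato, which stays the strongest and even turns tissue pink in white light. For fusions, consider mCherry, which is dimmer but steady, and half the size.

Would bright callus have been a guarantee? No. Among the greens, G3GFP matches sfGFP and Clover in callus, then pales in embryos while they keep shining. They share a promoter, so doubled 35S clearly can work in four-month embryos. When embryos fade, suspect your protein.

These are rough rankings from one cultivar, so here is how you check. Regenerate several independent lines of your candidate next to tdTomato, with the same vector and promoter. Hold the exposure constant and image callus, embryos at equal stages, and then organs. Take off the empty-vector background and divide candidate by reference. If that number sinks after differentiation, line after line, replace the candidate. If both signals sink, examine the promoter or tissue.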